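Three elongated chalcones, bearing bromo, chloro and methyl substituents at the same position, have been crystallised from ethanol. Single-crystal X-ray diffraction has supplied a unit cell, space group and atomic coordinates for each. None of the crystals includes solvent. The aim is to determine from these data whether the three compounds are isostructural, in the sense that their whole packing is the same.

A crystal is generated by repeating molecules through symmetry and lattice translations. A claim of identical packing must therefore cover every molecule and all three directions. The procedure follows from these two requirements.

Suppose one crystal has rows of molecules oriented P, P, P, P, while another has P, Q, P, Q. Alternate sites agree and can form a three-dimensional lattice themselves. XPac, which seeks shared periodic constructs, can then report a 3-D match covering half the molecules. Its dissimilarity index, x, omits the other half, and nothing in this argument requires solvent.

Hence the first step is to run XPac on corresponding chalcone core atoms, starting from default tolerances, and verify that the construct skips no molecule.

A finite cluster would expose the Q neighbours, which motivates Mercury's Crystal Packing Similarity. However, long molecules have many close neighbours alongside them. The default 15 can thus be drawn from one double layer and match regardless of stacking.

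Hence the second step is to compare at least 20 molecules, or 30 for very elongated ones where computing allows. Permit molecular differences and begin with distance and angle tolerances of 20% and 20°. These cluster sizes are working guidance and cannot be derived exactly, so view the overlay and expand it until it passes beyond a double layer. Review marginal mismatches to assess the tolerances.

The root-mean-square deviation also excludes unmatched molecules, so it must be accompanied by the matched count. Alternation can double a repeat distance, so compare cells in a common setting and investigate any doubled axis.

Isostructurality follows only when an all-inclusive 3-D construct and a complete enlarged overlay occur together. State x, the count, the deviation, the atoms and the tolerances. XPac by itself establishes a shared construct, while conflicting tests call for a description of the common part and the differing remainder.

Lastly, the argument is pairwise. The chloro compound could share one layer with the bromo and another with the methyl, so test all three pairs, however alike the substituents seem.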